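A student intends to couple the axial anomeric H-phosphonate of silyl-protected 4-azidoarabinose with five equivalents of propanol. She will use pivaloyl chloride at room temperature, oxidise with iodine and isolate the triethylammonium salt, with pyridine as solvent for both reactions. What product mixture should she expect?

Her intended partner is heavily outnumbered by the medium, and sheer numbers can make a secondary effect decisive. Concentrated salt, for instance, can nearly stop tagged actin filaments from attaching to avidin, probably by masking the charges that draw them together.

Here the medium intervenes as a nucleophile. Pyridine can replace the activated phosphorus group at the anomeric carbon, so she should anticipate substantial N-glycosyl pyridinium salt at the expense of her diester. The proportion is not known.

She should instead couple in sterically hindered 2,6-lutidine with 4.5 equivalents of pivaloyl chloride, following progress by ³¹P NMR for about 22 hours. Because displacement could also occur during oxidation, the iodine belongs in 50:1 lutidine/water. She can then expect about 40% of the propyl diester.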